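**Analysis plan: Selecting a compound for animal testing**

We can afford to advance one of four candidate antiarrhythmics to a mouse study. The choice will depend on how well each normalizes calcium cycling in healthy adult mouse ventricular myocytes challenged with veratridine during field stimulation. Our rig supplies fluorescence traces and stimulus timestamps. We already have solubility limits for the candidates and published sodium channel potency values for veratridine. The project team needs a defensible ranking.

**Establish a reversible challenge first.** If cells are irreversibly overloaded, every candidate will look inactive. Channel potency can overstate the necessary veratridine dose at least a hundredfold, probably because intact cells accumulate sodium with each beat and consequently retain calcium.

We will therefore pilot 20 nmol/L, anticipating unpaced transients within minutes. We will reduce it if hypercontracture develops and increase it in small increments if rhythm stays normal. Ranking will begin only when one dose sustains events and preserves cells for a full run. Support for this starting point is narrow, so the pilot will use our own temperature, bath calcium, and mice.

**Collect paired records.** Cells will receive 1 µmol/L Fluo-4 AM for 30 to 60 minutes, followed by 1 Hz pacing roughly 10% above threshold and low-light imaging at 20 Hz or more. Eligible cells must have steady baselines free of unpaced activity. After baseline, each will receive veratridine, then veratridine with one candidate, then veratridine alone. Each exposure will last three minutes.

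**Score the candidates.** We will count peaks unmatched to a timestamp in the continuous, unaveraged final 50 seconds of each period. Each candidate's score will be 1 − (mean count with veratridine and candidate)/(mean count in the same cells with veratridine only). Partial suppression will count as activity, and uncertainty estimates will account for cells sharing a heart.

**Make the decision.** Ranolazine at 10 µmol/L must reduce events for the assay to be accepted. We will advance the highest-scoring candidate whose removal brings events back and which preserves normal transients when given alone. If scores are indistinguishable, we will collect more data before choosing. We will describe the winner as a selective late current blocker only if separate assays of late current, peak current, and sodium/calcium exchange support that description.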